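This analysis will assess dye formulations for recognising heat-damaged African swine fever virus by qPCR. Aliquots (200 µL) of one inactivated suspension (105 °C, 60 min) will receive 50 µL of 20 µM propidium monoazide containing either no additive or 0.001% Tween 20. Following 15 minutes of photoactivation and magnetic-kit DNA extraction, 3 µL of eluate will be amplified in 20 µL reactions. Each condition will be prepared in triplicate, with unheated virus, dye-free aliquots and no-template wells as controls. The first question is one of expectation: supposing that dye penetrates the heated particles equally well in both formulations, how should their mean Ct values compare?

Tween 20 is present in only one arm, so any effect it had on DNA recovery or amplification could be mistaken for a difference in dye performance. However, the fivefold dilution into the sample leaves just 0.0002%, and the bead washes will remove nearly all of that. PCR routinely tolerates hundreds of times as much, so the additive should not shift Ct by itself.

Both arms will contain 4 µM dye and receive the same light exposure. Any DNA damage from heating will also be shared, since all heated aliquots come from one suspension. With equal penetration, the same fraction of genomes should be blocked, and the mean Ct values should be essentially the same, within replicate scatter of roughly half a cycle, or somewhat more near the detection limit.

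Both means should be later than those of the heated, dye-free aliquots. Unheated virus should shift much less with dye, and no-template wells should remain negative. That pattern will be read as both formulations recognising heat damage, with no advantage from Tween 20.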